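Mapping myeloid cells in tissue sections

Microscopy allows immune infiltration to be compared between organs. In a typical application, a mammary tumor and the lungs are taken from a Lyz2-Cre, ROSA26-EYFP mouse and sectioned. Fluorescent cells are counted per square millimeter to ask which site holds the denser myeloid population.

Raw counts can understate tumor infiltration because labeling varies by site. Even with homozygous Cre, only around a fifth of tumor neutrophils and half of tumor monocytes, macrophages and CD11b+ dendritic cells may fluoresce. Neutrophils in lung or healthy blood label better, and alveolar macrophages almost completely. Base the comparison on antibody-defined cells instead. This pattern rests on limited, conflicting evidence, so check it in each tissue: identify each population by surface markers, then divide its EYFP-positive count by its total, using a Cre-negative tumor-bearing mouse to define background.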